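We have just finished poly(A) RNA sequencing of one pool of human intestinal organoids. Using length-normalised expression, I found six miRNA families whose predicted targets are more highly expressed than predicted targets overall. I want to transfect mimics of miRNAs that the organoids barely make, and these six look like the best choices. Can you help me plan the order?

Widen your shortlist before buying. Expect those six to be about as abundant as families whose targets show no shift. Elevated sets typically have longer 3′UTRs with less GC, so the elevation need not reflect absent repression. Sequencing still compares different genes within one sample, although direct evidence for this caution comes from arrays.

First, set aside families with significantly lowered targets, since they are probably abundant. Next, pool the raised and unshifted families as equal candidates. Finally, choose by biological interest, assay those miRNAs by RT-PCR, and order mimics for the ones that measure low.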